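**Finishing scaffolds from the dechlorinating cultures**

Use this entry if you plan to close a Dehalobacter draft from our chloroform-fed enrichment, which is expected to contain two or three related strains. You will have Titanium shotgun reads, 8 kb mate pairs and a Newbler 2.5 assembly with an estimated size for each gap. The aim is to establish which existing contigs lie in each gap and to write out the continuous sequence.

The customary rule is to accept only contigs whose ends match the flanks completely, but this discards true bridges, because a repeat's tip often fits just one of its locations.

1. Search the gap-facing 1,000 bases of each flank against all contigs with BLASTN. Keep local overlaps above 95% identity with E-values below 1e-10, so that imperfect ends survive.
2. Inspect the hits and extend until the sides meet. Reuse repeats, since one contig can represent several copies.
3. Search every mismatching tip separately. Trim it if it matches another copy's flank and reads anchored here do not support it, since it would import foreign sequence.
4. Otherwise retain both paths for long-insert pairs or PCR, because you may have a strain variant or the wrong repeat.
5. Write each overlap once, as simple concatenation creates false duplications.
6. Compare the fill with the estimated gap. A shortfall can indicate tandem copies, and an excess can indicate a strain without the insertion.
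7. Map the pairs to test the placement. Close the gap when they span both junctions and the length agrees.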